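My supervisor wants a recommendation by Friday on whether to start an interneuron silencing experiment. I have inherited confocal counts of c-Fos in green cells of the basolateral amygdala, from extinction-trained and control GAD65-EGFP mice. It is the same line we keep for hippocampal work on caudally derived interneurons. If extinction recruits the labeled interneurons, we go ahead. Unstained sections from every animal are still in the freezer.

The decision turns on which cells contain the c-Fos, and these two channels cannot tell me. The line's hippocampal selectivity does not hold in the basolateral amygdala, where perhaps one labeled cell in three is a principal neuron. Those can express c-Fos after training too, so a rise among green cells might involve no interneurons at all. Scaling the counts by two thirds would not reveal which class responded.

I will therefore use the spare sections to score EGFP, c-Fos, CaMKII and an inhibitory marker in the same cells. The excitatory marker is essential, or principal neurons would pass as interneurons that failed to stain. For each mouse I will calculate the CaMKII-positive share of green cells, then the c-Fos rate separately in confirmed interneurons, principal neurons and unresolved cells.

The one-in-three expectation is only provisional, so I would like Slc17a7 and Gad1 probes on a few sections as confirmation. I will recommend silencing if the training effect appears in confirmed interneurons, and note whether unresolved cells change it. Friday's answer may have to wait for that staining.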